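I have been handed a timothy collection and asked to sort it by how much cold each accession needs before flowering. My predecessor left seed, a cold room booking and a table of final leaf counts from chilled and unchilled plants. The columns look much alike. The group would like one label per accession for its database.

What would justify writing "unresponsive"? I would need unchilled plants to head as quickly and completely as chilled ones. This table cannot show that, because timothy often keeps nearly the same leaf number even when cold advances heading by weeks. For now I will enter "undetermined".

I need a fresh series of 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days, staggered to reach 15–20 °C together. Then I will follow heading for about 100 days, keeping plants that never head in the results.

The lamp timer could decide my answer. A northern type may require cold at 16 h yet flower unchilled at 20 h. I will use 16 h and put that on every label.

I also need to sort tillers into vegetative, elongating and generative, opening uncertain tips. Main tillers saturate first, so side tillers get their own generative percentage.

If cold hastens or increases heading, I will write "facultative". If only chilled plants head, I will write "cold-requiring". This scheme rests on little evidence, so I want northern and southern references and a second run.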